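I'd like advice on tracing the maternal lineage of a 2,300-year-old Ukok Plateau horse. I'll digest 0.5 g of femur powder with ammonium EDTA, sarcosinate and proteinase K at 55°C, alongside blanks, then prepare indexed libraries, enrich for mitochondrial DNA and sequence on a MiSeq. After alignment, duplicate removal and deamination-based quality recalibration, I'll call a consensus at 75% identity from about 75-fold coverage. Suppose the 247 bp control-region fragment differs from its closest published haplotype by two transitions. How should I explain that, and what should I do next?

Two transitions in ancient DNA naturally raise the question of cytosine deamination, which produces C-to-T and G-to-A reads. Damage might affect roughly 10 to 30% of cytosines at fragment ends, but usually only a few percent or less internally. At 75-fold coverage after duplicate removal, independent molecules cover each site at different positions, so you would expect a few damaged reads at most. A false call at your threshold needs about 56 of 75 to agree, and it must happen at two sites. Recalibration makes that even less likely. Damage would be a credible explanation only if local coverage fell to a handful of molecules.

Contaminating horse DNA or nuclear copies of mitochondrial sequence could also supply the variants, but they would need to contribute three quarters of the reads. Mitochondrial genomes usually outnumber any nuclear insert by a hundredfold or more, and a cold-preserved bone yielding this coverage is unlikely to be overwhelmed by another horse's DNA if the blanks are clean. Substantial mixtures would more probably produce ambiguous calls.

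Genuine variation, by comparison, explains the result easily. Two differences in 247 bp amount to about 0.8%, well within horse control-region diversity, where most substitutions are transitions. Ancient populations also held lineages that have since disappeared or remain unsampled.

You should describe this as a previously unreported haplotype, most likely genuine, two steps from its closest published relative. Check that both sites have good local depth, with support on both strands and away from read ends, and that the library shows the expected ancient damage pattern. Then use the whole mitochondrial consensus to assign a haplogroup and place the horse among ancient and modern sequences, downweighting recurrent control-region hotspots. That will trace the maternal lineage much better than the short fragment, whose nearest match cannot establish geographic origin or direct descent.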